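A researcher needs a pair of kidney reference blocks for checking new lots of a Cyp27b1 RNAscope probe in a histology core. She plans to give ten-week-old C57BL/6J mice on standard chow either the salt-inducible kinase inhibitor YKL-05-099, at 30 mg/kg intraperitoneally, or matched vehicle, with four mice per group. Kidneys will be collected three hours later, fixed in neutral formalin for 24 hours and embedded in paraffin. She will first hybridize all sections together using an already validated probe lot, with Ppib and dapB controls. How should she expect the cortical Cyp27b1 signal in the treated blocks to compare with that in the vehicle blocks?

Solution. The direction of the change follows from how the proximal tubule controls Cyp27b1. Salt-inducible kinases phosphorylate CRTC coactivators and hold them in the cytoplasm. Parathyroid hormone, acting through cAMP and protein kinase A, inhibits these kinases, letting the coactivators join CREB at the gene's kidney enhancers. YKL-05-099 releases the same brake directly, so it should raise transcription provided it reaches the tubule.

An intraperitoneal dose drains largely through the liver, where some will be lost. However, this compound was developed for use in animals, 30 mg/kg is a substantial dose, and the renal cortex is richly perfused. As a cell-permeable inhibitor, it does not depend on filtration to enter tubular cells. Inadequate exposure is therefore unlikely.

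Next comes whether the message will be there at collection. Activation uses existing proteins, so three hours allows ample time for transcripts to accumulate. Rising calcitriol, calcium and FGF23 will eventually oppose the response, but that requires new enzyme and hormone to build up, and any fall in parathyroid hormone occurs upstream of the drug. Nor should the controls already be near a ceiling, since adults eating standard chow have enough calcium and vitamin D to keep expression low.

Finally, the difference has to survive in the blocks. A day in neutral formalin retains RNA in place and suits RNAscope, whose short probe pairs tolerate the fragmentation caused by embedding. Any losses should affect both groups similarly, and the shared run with Ppib and dapB already covers RNA quality and tubular background.

She should expect clearly stronger cortical Cyp27b1 signal in the treated blocks, with more positive proximal tubule cells and many more dots per cell, some merging into clusters, against sparse dots after vehicle. Glomeruli and inner medulla should remain largely negative. I am confident of the direction, although less so of the exact fold change, and the experiment as planned should supply her high and low reference pair.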